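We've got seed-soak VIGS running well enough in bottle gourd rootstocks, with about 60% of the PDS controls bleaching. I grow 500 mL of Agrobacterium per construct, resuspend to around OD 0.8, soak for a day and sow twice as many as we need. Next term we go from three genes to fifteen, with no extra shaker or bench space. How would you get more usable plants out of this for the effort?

I'd halve the soak density to OD 0.4 and shrink the cultures. In a day-long soak, the share of bottle gourd plants silenced peaks around there and falls steeply towards 1.0, possibly because dense suspensions stress sprouts. Your 0.8 is probably costing you plants.

Just 25 mL grown to OD 1.5 makes over 90 mL at 0.4, enough to half cover a few dozen sprouts in dishes. Fifteen 125 mL flasks should fit your shaker.

The best density may shift with variety and vector, so before term, compare OD 0.2, 0.4 and 0.6 with your 0.8 on 30 PDS seeds each, with 200 µM acetosyringone. Count bleached plants per seed sown, and cut your spare sowing to match.

Peel or crack the coats and soak only seeds with fresh radicles. If bleaching stays near 60%, try five minutes of gentle vacuum before soaking.

Bench space will then be your limit, so sow in plug trays and run three batches of five genes, each with PDS and empty vector controls.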